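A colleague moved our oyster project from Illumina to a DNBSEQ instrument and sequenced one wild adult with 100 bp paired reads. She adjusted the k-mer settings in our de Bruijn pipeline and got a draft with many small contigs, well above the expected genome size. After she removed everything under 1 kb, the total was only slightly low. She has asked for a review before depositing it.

The surplus sat in tiny contigs from a wild oyster, which is probably highly heterozygous. On any short-read instrument, alleles can assemble separately while real sequence goes missing, and trimming restores nothing.

Before depositing, she should map the reads to the unfiltered draft, remove duplicates, call variants, and divide SNPs by length. Heterozygosity below the raw k-mer estimate, with reduced depth, indicates expansion because each allele attracts its own reads. Local excesses of both suggest collapse. She should rerun neighboring settings and keep a contiguous draft matching the k-mer size and heterozygosity estimates.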